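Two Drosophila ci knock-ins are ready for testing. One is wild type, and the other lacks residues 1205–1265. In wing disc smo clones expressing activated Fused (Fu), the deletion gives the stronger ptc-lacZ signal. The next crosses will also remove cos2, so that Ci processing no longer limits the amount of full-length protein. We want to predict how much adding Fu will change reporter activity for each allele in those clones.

Start with what sets the signal. Define activity as A = clone intensity / wild-type anterior-posterior border intensity from the same experiment.

Without Cos2, unprocessed Ci supplies a baseline, A0. A deletion that relieves inhibition can push this near maximum. Adding Fu gives A1, so the Fu effect is D = A1 − A0. Brightness alone therefore cannot establish stimulation.

Next, consider what sets the sign of D. With all sites intact, Fu activates Ci without Cos2, roughly doubling activity. With a cluster missing, activation probably needs help from Cos2. Remove that help and Fu fails to stimulate and often inhibits, for reasons still unknown.

This deletion keeps S218, S286/T294 and S1382 but loses S1230. Its strong response was obtained with Cos2 available. Hence predict D > 0 for wild type and D ≤ 0 for the deletion.

Measure both terms in smo cos2 clones, with each allele the sole Ci source at matched dose, and test two-sided. Stain full-length Ci and Engrailed. Evidence is limited, and deletions remove more than sites, so confirm with point mutants.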